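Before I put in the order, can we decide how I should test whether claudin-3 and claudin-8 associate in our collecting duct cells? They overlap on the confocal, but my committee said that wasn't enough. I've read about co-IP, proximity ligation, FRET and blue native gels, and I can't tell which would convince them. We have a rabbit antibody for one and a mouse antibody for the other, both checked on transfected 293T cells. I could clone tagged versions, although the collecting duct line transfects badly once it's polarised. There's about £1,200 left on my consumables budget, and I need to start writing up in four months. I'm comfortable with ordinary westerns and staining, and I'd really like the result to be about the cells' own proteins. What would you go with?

I would go with proximity ligation, which suits your rabbit and mouse antibodies and detects endogenous proteins in polarised cells. A starter kit should fit your budget, but get a quote.

Use your working staining conditions and quantify junctional spots across three independent cultures. Include each primary alone, a knockdown of one claudin (transfect before polarisation), and another junctional protein to gauge crowding. Check that neither antibody recognises the other claudin in 293T cells.

It only shows proximity within about 40 nm, so spend the remainder on reciprocal endogenous co-IP with IgG controls, starting in 1% dodecyl maltoside. Light chain runs near claudin monomers, so use a conformation-specific secondary. Probe uncut membranes and check unexpected bands by knockdown, since endogenous claudins occasionally run well above transfected controls, probably as SDS-stable oligomers.

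FRET would need tags, and blue native gels are hard to interpret here. Run this plan past your committee before ordering.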